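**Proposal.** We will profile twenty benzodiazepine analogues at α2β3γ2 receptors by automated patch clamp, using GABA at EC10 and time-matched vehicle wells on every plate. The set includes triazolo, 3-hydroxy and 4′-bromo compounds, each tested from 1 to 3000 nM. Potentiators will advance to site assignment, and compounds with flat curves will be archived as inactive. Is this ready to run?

**Review.** Rundown is the obvious concern, but your time-matched wells allow you to correct for it. I am more troubled that a single net response will decide whether anything happened. Changes of opposite sign can leave such a number untouched. Bacteria near an antibiotic's inhibitory threshold, for instance, can shift their Raman spectra in opposite directions, so that a susceptible population looks resistant on average.

Your two directions would be potentiation through the benzodiazepine site and inhibition through another. A compound doing both could be archived despite having two activities. That probably explains the nearly flat curves of certain 4′-chloro compounds at α1β2γ2. The evidence is thin and your subtype differs, but I would suspect the 4′-bromo members particularly.

Before archiving any flat compound, please repeat its whole concentration range with 3 µM flumazenil, having confirmed that this abolishes diazepam potentiation. Express currents relative to GABA plus flumazenil, over at least four independent experiments. Concealed inhibition should appear as a concentration-dependent decline, with a plateau whose confidence interval lies below 1.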